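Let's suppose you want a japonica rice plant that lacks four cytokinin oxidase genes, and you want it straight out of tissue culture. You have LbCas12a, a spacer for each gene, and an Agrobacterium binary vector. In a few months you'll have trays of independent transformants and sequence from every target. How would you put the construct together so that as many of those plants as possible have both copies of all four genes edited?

Many of you will say that Cas12a processes its own array, so we should string the spacers together and express them hard. But a compact array with ribozymes only on its ends can edit poorly in these plants, even when you give it a strong Pol II promoter of its own.

Here is the part to write down. Give the guides their own Pol II cassette, and wrap every crRNA in hammerhead and HDV ribozymes. Maize ubiquitin will do as the promoter, and Golden Gate will link the units. With four targets, you get biallelic editing that is very nearly complete. Take away either the dedicated promoter or the individual ribozymes and you get less. We don't know why the combination wins, and that ordering comes from just one set of guides.

You pay in construct size. If you can't afford it, express nuclease and guides as one transcript, with a plain array closed by an extra direct repeat. Ribozymes add little there. Expect no more than roughly half your lines to be edited at all four sites, and that includes monoallelic hits. And please don't hang the whole array on one U6 promoter, because that works poorly in rice.

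The advantage I've described holds for japonica callus at 32 °C. It isn't established for cooler culture, other species, or against an entirely ribozyme-free array with its own Pol II promoter. Different labs also get different results, so you check. Put the same spacers in both layouts and transform side by side. Raise 30–60 independent lines of each, because a few plants can give you the wrong order. Genotype every site, confirm by sequencing, and ask what fraction are biallelic at all four.

If neither does well, test your guides singly and look at the nuclease and temperature. If the array is as good or better, keep it. If the wrapped guides are clearly better, build with those.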